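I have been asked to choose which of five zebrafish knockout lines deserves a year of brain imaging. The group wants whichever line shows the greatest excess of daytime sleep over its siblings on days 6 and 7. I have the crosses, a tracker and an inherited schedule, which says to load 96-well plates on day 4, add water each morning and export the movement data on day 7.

A quick ranking could mistake sensitivity to the housing for a sleep phenotype. Open wells concentrate salts all day, and morning water dilutes them suddenly while disturbing the fish.

I will instead fill wells to the rim, dry the rims and keep every plate under optical qPCR film throughout. Oxygen seems a worry, but larvae tolerate this. I will load extras and drop wells with bubbles, which can corrupt tracking.

Sealed larvae reportedly stay vigorous longer, though the salt explanation is untested. Before ranking anything, I will confirm that controls remain active on day 7.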